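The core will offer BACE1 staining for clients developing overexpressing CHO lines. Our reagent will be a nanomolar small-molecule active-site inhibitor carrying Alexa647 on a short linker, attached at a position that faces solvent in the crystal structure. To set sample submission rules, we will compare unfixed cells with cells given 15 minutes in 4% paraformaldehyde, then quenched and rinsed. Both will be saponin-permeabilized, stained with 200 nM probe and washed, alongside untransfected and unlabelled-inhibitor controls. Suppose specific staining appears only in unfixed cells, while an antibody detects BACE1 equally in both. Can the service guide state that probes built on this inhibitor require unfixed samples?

Your controls would establish that the staining in unfixed cells is specific, and the antibody result argues against loss of BACE1 during fixation. Both preparations receive saponin, so a simple difference in membrane permeability is unlikely, as is retention of acidic endosomes only in the unfixed cells. Quenching and rinsing make damage to the probe by residual aldehyde unlikely too.

To extend the result to all probes built on this inhibitor, though, you would need fixation to have destroyed the inhibitor's binding site. That is possible, since formaldehyde could modify nearby residues or immobilize the flap over the cleft, but you have tested binding only with a bulky, highly charged dye held close to the inhibitor. An attachment point that faces solvent in a crystal need not have much clearance in a fixed cell, where BACE1 is crosslinked to its neighbours. The pocket could remain intact while the short linker leaves Alexa647 nowhere to sit. In that case, the same inhibitor with a longer linker, a smaller dye or a small click handle could stain fixed cells well.

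Your controls cannot separate these explanations. The antibody reports on its own epitope, and competition with unlabelled inhibitor tells you nothing in fixed cells when there is no specific signal to displace.

The broader wording therefore risks ruling out workable probes because of one conjugate's geometry. You can set the submission rule without further experiments by narrowing it: ask for unfixed samples for the current Alexa647 probe, and state that it gave no specific staining after 15 minutes in 4% paraformaldehyde.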